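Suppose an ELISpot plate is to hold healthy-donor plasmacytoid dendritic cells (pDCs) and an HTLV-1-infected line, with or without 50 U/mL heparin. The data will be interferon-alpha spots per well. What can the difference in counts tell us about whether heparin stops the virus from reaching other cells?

A spot records a pDC secreting interferon, which depends on both the stimulus received and the cell's responsiveness. Neither measures T-cell infection. Indeed, this heparin dose raises contacts and supernatant interferon, for unsettled reasons, without detectably changing transmission. Spot counts need their own check.

Three unknowns therefore require three comparisons, each with and without heparin: donor-matched co-culture spots for sensing, TLR7 agonist stimulation for responsiveness, and reporter T cells for transmission. Include the envelope's inhibitory receptor-binding domain in both co-cultures. Conclude that sensing is blocked only if spots fall with responsiveness intact, and transmission only if reporter infection falls.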